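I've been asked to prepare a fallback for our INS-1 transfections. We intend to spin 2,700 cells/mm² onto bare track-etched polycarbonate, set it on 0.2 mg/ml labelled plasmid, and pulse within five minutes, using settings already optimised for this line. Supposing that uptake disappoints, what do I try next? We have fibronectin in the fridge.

What strikes me is how little time separates landing from use. Being pushed against something isn't the same as adhering to it, and a joint needed immediately is likely to leak unless it forms quickly.

My joint is the rim of contact between cell and pore. If it stays loose, delivery will probably be low, and I could waste a week retuning good pulses or coating with a protein chosen for its success over hours of culture.

So the material matters despite the spin. With INS-1 on this schedule, bare and PVP-coated polycarbonate deliver very little, and fibronectin, on thin evidence, does no better. Alumina gives far more, probably because the cells seal sooner. I'll order about 12 nm of it, applied by atomic layer deposition at 90 °C, and compare immediate uptake on coated and bare membranes, keeping the pulses and delay unchanged.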